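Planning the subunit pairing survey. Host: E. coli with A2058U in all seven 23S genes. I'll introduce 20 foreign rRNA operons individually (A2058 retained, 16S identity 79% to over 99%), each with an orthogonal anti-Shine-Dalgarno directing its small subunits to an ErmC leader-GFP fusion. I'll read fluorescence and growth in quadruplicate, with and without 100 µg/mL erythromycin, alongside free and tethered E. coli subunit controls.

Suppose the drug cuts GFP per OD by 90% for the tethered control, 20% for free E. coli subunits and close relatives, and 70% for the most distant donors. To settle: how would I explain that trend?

Only orthogonal small subunits translate the reporter, so the drug response reveals which large subunits they join. Host 50S subunits carry A2058U and read through the leader, whereas plasmid-derived ones bind erythromycin and stall. In native ermC that stall induces the downstream gene, but the tethered control's 90% drop confirms that here it shuts GFP off.

Taking 90% as complete self-pairing, a 20% drop means that roughly a fifth of reporter output uses plasmid-derived 50S, and a 70% drop means roughly three quarters to four fifths. These are shares of translation, so hybrids that form but work poorly would go largely uncounted. Weaker overall expression from distant operons cancels because each is compared with its own drug-free culture.

The trend therefore indicates that productive pairing becomes more selective with evolutionary distance. Small subunits from E. coli and close relatives mix freely with the abundant, resistant host 50S pool. Distant ones translate mainly with their own sensitive 50S, probably because their coevolved intersubunit contacts fit the host's less well.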